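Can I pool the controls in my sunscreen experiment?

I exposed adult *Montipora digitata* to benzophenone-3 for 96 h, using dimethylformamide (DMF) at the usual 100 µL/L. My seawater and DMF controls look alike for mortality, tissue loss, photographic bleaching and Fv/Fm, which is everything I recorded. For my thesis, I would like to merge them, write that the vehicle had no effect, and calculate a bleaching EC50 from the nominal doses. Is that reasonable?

Your data cannot support "no effect". Those four measures can miss DMF even at fifteen times your dose, whereas less than you used can make this coral eject its mesenterial filaments, the threads it digests with. Matching controls are therefore expected whether or not the animals were stressed. Keep the groups separate, compare treatments with the DMF control, and describe the EC50 as potentially confounded. Whether DMF actually shifts benzophenone-3 toxicity is unknown.

The best remedy is a repeat without vehicle. Stir excess benzophenone-3 in a glass bottle of seawater for at least 48 h at test temperature, leave it standing an hour or more, and pipette out the clear middle 80% for dilution. Renew at 48 h and analyse fresh and used water. Actual levels may be only half to three quarters of nominal, so fit to measured means.

If the repeat needs DMF, use about 6 µL/L or less throughout. That guidance comes from just one clone, so examine both controls under a stereomicroscope for filament ejection and deep polyp retraction, and go lower if DMF increases either.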